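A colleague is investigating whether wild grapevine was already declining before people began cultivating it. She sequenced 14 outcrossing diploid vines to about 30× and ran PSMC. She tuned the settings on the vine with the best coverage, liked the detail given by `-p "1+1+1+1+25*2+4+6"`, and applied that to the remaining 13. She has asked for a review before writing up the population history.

Choose the interval pattern vine by vine, from a set that includes the unsplit one. A setting that behaves well in the pilot plant may misbehave in its relatives. Dividing the first interval can erase a spurious recent peak in one genome and manufacture one in another, and the fall from that peak could be mistaken for a decline before cultivation. A plausible explanation is that merged intervals force one size onto a changing history, while finer ones each rest on fewer informative events.

Complete the set by running all 14 vines with `"4+25*2+4+6"` and `"2+2+25*2+4+6"` under otherwise identical options. Adding only the second would be insufficient, because matching split runs cannot reveal a problem that splitting caused.

Superimpose the three fits for each plant. A recent peak one interval wide that is missing from any fit is a likely artifact. Measure it as its height, in effective population size, over the height of its higher neighbor, and retain the fit with the mildest spikes. This ratio ranks the fits but has no validated pass mark. When nothing protrudes, the unsplit fit will do. Neither a wide rise nor an unwelcome history is grounds for rejection.

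Then make sure that the ancient portions coincide and that vines from one population give similar selected curves. Bootstrap each with the pattern it received. A narrow peak present in every fit leaves its period undecided. Reserve explanations involving growth, structure or admixture for features that extend over multiple intervals and hold up across fits, and verify recent differences between vines with the pattern held equal.

The manuscript should show the retained curves, list the rule and assignments, and append the alternatives. How often splitting misleads in plants is unknown, and a smooth result may still be wrong. She should therefore compare the recent history with SMC++ and draw nothing from PSMC about the last thousand or so generations.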